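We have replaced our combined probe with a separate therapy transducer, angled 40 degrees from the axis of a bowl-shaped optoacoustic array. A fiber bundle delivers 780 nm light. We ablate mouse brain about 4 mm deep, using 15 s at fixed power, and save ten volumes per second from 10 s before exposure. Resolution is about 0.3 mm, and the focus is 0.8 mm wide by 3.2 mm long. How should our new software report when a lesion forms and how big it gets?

Have it search for a heating curve that breaks downward before the ultrasound stops. Your geometry is new, but the tissue optics are the same. Warming strengthens the signal, whereas coagulation raises scattering and probably cuts the light entering the core. A detector tuned to maximum or accelerating signal could settle on the surrounding tissue and overlook the lesion.

1. Store each voxel's baseline median B and transform its signal S into (S − B)/B.
2. Mask voxels that decrease right from switch-on, a likely consequence of limited angular coverage. Do not mask those that decrease after an initial increase.
3. Put the origin at the focus and rotate the coordinates so that z follows the therapy beam. Your focal ratio is 4, so use r = √(x² + y² + (z/4)²). Average in 0.3 mm shells, widening toward 0.5 mm if they are noisy.
4. Output the time of the innermost shell's downturn, labeled as probable onset because this timing lacks independent confirmation.
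5. Fit A(1 − exp(−t/τ)) to each shell's 150 sonication frames. Later frames fall through ordinary cooling. Flag an interrupted rise with R² < 0.95, provided it exceeded noise, since a flat trace also fits badly.
6. For recordings disturbed by breathing or pulse, substitute a test for a minimum time derivative below −5% per second. Evidence for this fallback is slight.
7. Output V = (4/3)π × 4 × r³ for both limits of the outermost flagged shell. Display a range, as the data cannot support a voxel-accurate outline.

Results from other setups are mixed, so test yours before relying on it. Unsonicated regions should remain level, and histology should confirm the dimming core and set both thresholds. Watch for lesions that extend one shell farther or are deformed by vessels. Light restricts you to depths of 1–2 cm, and any change of wavelength or organ means establishing the signal's direction again.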